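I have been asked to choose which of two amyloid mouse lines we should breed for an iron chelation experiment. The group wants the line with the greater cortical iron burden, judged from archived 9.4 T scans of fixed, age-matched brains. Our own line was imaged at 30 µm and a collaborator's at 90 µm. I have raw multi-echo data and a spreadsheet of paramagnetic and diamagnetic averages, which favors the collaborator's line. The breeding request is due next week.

Before ranking the lines, I must rebuild our scans at 90 µm from k-space. In this tissue, DECOMPOSE-QSM returns more paramagnetic susceptibility (PCS) and less diamagnetic magnitude (|DCS|) as voxels grow. Coarsening tilts the balance instead of weakening both, so the spreadsheet could have us breeding a colony for an iron excess that does not exist.

I will denoise the complex data, use echoes from about 3–15 ms, and crop to 45, 60 and 90 µm with the field of view unchanged. Every version, along with the collaborator's data, gets its own unwrapping, background removal, per-echo inversion and decomposition, with kernels constant in physical units. Merely averaging our maps would skip the stages where the bias enters.

Using matched cortex without vessels or artifacts, I will trace PCS, |DCS|, net susceptibility and |DCS|/(|DCS|+PCS) across sizes. Too little is known to borrow a correction factor.

If their line still leads at 90 µm, I will request ferritin staining before we commit. If the gap closes, these scans give no reason to switch.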